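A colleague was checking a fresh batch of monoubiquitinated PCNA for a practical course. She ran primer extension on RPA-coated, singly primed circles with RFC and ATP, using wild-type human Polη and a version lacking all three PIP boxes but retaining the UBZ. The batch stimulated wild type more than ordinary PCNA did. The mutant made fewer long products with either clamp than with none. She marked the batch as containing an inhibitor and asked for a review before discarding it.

Change the expected result for the mutant to reduced extension with both clamps. Loading appears to block access to the primer end, and the UBZ provides stimulation only when a PIP box remains. Her gel therefore fits a working batch, and looking for unchanged or partly restored synthesis would condemn good material.

She should divide each clamp lane's fraction extended beyond a fixed length by the matching no-clamp fraction, expecting above one for wild type and below one for the mutant. Since the mechanism is inferred, she should also check whether omitting RFC removes the decrease.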